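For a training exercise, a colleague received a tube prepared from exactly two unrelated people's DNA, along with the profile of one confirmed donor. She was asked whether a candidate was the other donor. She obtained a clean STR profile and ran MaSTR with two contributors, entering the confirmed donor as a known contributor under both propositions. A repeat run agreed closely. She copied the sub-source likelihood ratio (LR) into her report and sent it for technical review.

Her choice is sound. MaSTR's Simple ("sub-source") LR can become inflated when several unknown positions are available, especially when a surplus contributor is modelled, because it does not track position between loci. Those analyses need the Overall LR, which averages whole-profile results over positions. Here the preparation fixes the count at two, and the confirmed donor fills one place under both propositions. The candidate can occupy only the remaining place at every locus, so that inflation cannot arise. Approve the reported LR, with the propositions and assumed donor stated as usual.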